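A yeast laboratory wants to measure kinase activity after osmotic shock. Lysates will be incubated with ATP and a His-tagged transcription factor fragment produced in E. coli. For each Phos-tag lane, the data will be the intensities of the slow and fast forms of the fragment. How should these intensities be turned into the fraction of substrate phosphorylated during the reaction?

The usual estimate is F = slow/(slow + fast), which silently assumes that nothing was shifted at the start. A His-tagged fragment of the plant channel KAT1 breaks that assumption, emerging from E. coli phosphorylated despite lacking a kinase domain. The yeast fragment could do likewise.

Let b be the fraction initially shifted, and let the reaction convert a fraction p of the remainder. Assuming no phosphate is lost,

F = b + (1 − b)p.

The net gain is F − b, and p = (F − b)/(1 − b). Thus F overstates the gain by b, and a single endpoint cannot separate the two. A large b also leaves little room for a rise.

It follows that b should be made small and then measured. Compare purified substrate with and without alkaline phosphatase on a Phos-tag gel. If a slow band converts to the fast form, treat the batch and remove the phosphatase before adding lysate. Since b need not fall to zero, read it from a reaction stopped at time zero, and confirm it with a no-lysate control. Report F − b for each lysate.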